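Skimming the test errors, I would have picked the wrong molecular energy model. Setting single-atom terms from the mean training energy scores slightly better than using isolated atoms. But it makes free atoms as stable as the molecule, and unsampled barriers can turn into drops, probably for lack of a deep binding well.

My brain-imaging reading has a similar twist. Activity credited to an option's value may belong to confidence, which rises alongside it. Omitting confidence sets its effect to zero, and the value coefficient can swell. Either way, a term decided beforehand bends the terms that are fitted.

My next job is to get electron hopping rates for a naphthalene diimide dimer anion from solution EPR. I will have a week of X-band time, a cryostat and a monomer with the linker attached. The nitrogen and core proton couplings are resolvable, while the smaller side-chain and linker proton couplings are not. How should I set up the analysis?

What might I decide beforehand without noticing? The line width, if I copy it from the monomer. The hidden protons would then lack their own term, as confidence did, although hopping averages their couplings. My simulations would be too broad, and the free rate could rise to sharpen them. For this compound that is only a suspicion.

I can't dismiss it by getting a good fit with halved resolved couplings and unchanged widths. That proves neither negligible protons nor the fast limit, since proton narrowing and hopping broadening can probably cancel.

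I'll measure the hidden couplings by frozen-solution ENDOR, check that monomer and dimer agree, and exchange the largest isotropic ones explicitly. Next I'll refit the monomer's residual width at each temperature, using that model with negligible exchange. With widths fixed, I'll fit the rate, then compare it with the shortcut's answer to learn my own bias.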